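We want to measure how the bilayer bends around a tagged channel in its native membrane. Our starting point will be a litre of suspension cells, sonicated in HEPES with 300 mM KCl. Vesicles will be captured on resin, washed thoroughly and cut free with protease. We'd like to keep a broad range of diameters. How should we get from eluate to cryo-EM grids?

**Best answer:** You're after a faint detail in a sample selected only by binding. Such selection enriches a target without ensuring that it's alone, and a transmission image records everything in the beam's path. Small leftovers probably add background even when none is recognisable. In your eluate these could be cell proteins, fragments and the protease added after washing. Channels would align less accurately, smearing the nearby bilayer and perhaps hiding a real bend.

Put the eluate through a size-exclusion column and freeze the void peak. This needn't sort your vesicles by diameter, since all those excluded from the beads travel together while smaller material lags. The improvement in contrast and distribution can be large, although it is documented only qualitatively, for one channel.

Working at 4 °C, reduce the eluate to 0.5 ml in a 100 kDa filter and spin for 2 minutes at 10,000g. Inject onto a Superose 6 Increase 10/300 in elution buffer, and pool the peak near 8.5–9 ml. Check later fractions too, because your tiniest vesicles may trail. Concentrate the pool to roughly 30 µl and make grids at once.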